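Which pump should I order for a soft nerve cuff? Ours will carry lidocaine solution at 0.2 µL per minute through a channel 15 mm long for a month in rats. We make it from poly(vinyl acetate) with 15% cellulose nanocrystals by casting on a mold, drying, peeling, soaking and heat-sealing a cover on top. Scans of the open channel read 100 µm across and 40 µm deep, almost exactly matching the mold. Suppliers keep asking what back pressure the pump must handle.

Those scans cannot give you the back pressure, because they precede sealing. Cast-and-peeled channels in this material typically end up a quarter to half as deep after soaking and bonding, and swelling will not make up the loss. At 20 µm your predicted resistance rises about sevenfold, and at 10 µm about fiftyfold. Fix the fabrication before choosing a pump.

1. Redesign the channel to about 50 µm wide. The wet film is so soft that the roof can stick to the floor, and even pressed 100 µm channels can close after implantation.
2. Cast the dimethylformamide dispersion on ridged PDMS and vacuum-dry it at 60 °C for one week.
3. Leave the film on its mold and press both between PTFE sheets at 90 °C for one hour. This is the step that preserves the shape. No pressure is established, so find the lowest at which test pieces survive bonding, and accept a slightly shallower starting depth. Embossing a flat film is no substitute, as it barely takes the pattern.
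4. Cool and demold. If the film is brittle, soften it with water droplets, then redry it under vacuum at 60 °C for 30 minutes.
5. Press the cover on its flat casting slab too.
6. Soak both layers overnight in deionized water at 20 °C, align them, and bond at 50 °C for 15 minutes.
7. Push air through each submerged device, keeping only those that bubble solely at the outlets.
8. Section bonded spares to measure height h and width w. Calculate ΔP ≈ 12μLQ/[wh³(1 − 0.63h/w)] in SI units, where μ is viscosity, L is length and Q is flow rate.

The formula is rough for deformed channels, so confirm the pressure on the bench and leave some pump capacity spare. The width guidance rests on little animal evidence and depends on depth, cover thickness and wet stiffness, so check flow in your explanted cuffs.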